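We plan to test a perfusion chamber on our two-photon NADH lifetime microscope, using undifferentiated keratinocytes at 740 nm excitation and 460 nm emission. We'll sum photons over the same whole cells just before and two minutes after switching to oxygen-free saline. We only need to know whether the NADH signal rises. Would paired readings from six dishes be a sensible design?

You're reading one channel in cells with more than one emitter, which invites crediting the target with another molecule's light. Here keratin's 1.5 ns fluorescence can pass for bound NADH. Even at your well-chosen wavelength, interpreting amplitudes as free and bound would require an excitation sweep and keratin controls.

To fake or erase a rise in counts, though, keratin's contribution would have to change between readings. Its abundance is effectively fixed over two minutes, and you count the same whole cells, so it cancels on subtraction.

Go ahead with six dishes, spread across independent cultures. Keep power and acquisition time constant, average the after-minus-before counts within each dish, and test those six differences against zero.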